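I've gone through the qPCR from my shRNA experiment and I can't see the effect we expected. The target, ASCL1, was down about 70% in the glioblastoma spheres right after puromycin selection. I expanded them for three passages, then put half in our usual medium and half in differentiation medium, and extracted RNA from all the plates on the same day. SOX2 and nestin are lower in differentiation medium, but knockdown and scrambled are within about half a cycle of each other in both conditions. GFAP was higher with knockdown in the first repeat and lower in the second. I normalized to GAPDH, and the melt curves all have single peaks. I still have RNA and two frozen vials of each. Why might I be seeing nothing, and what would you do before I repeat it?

My best bet is that the knockdown faded during expansion. You measured it three passages before the experiment, and cells that silence the hairpin or retain more ASCL1 can take over. I'd work in this order.

1. Run ASCL1 on your remaining RNA from both repeats, alongside the post-selection sample if available. If knockdown has gone in the usual medium, the hypothesis hasn't been tested. Differentiation may lower ASCL1 by itself.
2. Add two reference genes, such as TBP and RPLP0, since GAPDH can shift with differentiation. Check raw GFAP Cts too, as values above about 32 could explain the reversal.
3. If knockdown held, measure the ASCL1 targets DLL1, DLL3 and HES6, plus DCX. SOX2 and nestin can stay unchanged, and ASCL1 loss may mainly impair neuronal differentiation.
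4. If those targets are unchanged, thaw one vial of each and blot for ASCL1, because 70% less RNA may leave enough protein. If protein and targets are both down, your negative result may be real for these markers.

If knockdown faded or was insufficient, transduce afresh with two independent hairpins, keep maintenance puromycin, and start differentiation straight after selection. Run three independent repeats and confirm knockdown at every harvest. If you need to expand first, use an inducible hairpin so that the cells aren't selected against while growing.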